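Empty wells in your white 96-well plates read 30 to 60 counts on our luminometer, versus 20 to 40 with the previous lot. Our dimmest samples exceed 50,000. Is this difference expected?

Yes, a difference that small is unsurprising between lots of white plates, and it won't affect your results. Even 60 counts is only 0.12% of your dimmest sample, and the shift between lots is about 0.03%, far below normal pipetting variation.

White plastic gives off a faint afterglow following exposure to light, which varies a little with the batch and how the plates have been handled. The luminometer's own background also contributes at this level.

You can use the new lot with your usual settings and blanks. If you ever measure samples of just a few hundred counts, leaving the plate in the dark for about ten minutes before reading will reduce the afterglow.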